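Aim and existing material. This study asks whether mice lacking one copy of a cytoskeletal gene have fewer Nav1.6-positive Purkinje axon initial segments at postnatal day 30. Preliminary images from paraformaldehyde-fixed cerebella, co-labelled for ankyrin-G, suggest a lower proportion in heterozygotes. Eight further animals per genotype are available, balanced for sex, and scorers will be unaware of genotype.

Primary material. Inference will rest on new tissue perfused and postfixed overnight with pH 5.0 fixative containing 3% glyoxal, 0.75% acetic acid and 20% ethanol. The preliminary difference is considered unconfirmed, because paraformaldehyde or weak antibody labelling can create a genotype-dependent undercount that blinding cannot remove.

Quality criteria. The Nav1.6 antibody and dilution will be optimised on wild types. Comparison will begin only once nearly all control segments show Nav1.6, with Nav1.2 undetectable.

Outcome. Segments will be located through the surrounding Kv1.2-positive pinceau, whose presence will be verified in each genotype. Ankyrin-G will serve only for length measurements, as its granule layer signal hampers identification. Each mouse will contribute one value, 100 × Nav1.6-positive segments / Kv1.2-identified segments.

Interpretation. If both genotypes approach complete labelling, we will claim neither loss nor reduced levels. We will also not infer equal amounts or function, and will assess the latter by recording. Since evidence for an effect of glyoxal alone is lacking, any disagreement with the preliminary images will be investigated by varying only the fixative.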